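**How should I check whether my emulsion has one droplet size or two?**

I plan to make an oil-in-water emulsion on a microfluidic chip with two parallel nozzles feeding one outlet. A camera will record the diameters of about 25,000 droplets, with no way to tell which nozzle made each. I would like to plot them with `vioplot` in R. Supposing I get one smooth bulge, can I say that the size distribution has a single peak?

**Best answer**

No. Suppose your nozzles make equal numbers of droplets, each with Gaussian diameters, and their means differ by about 2.5 within-nozzle standard deviations. That distribution has two peaks, yet default `vioplot` draws one bulge, even with 25,000 droplets.

Export the diameters without rounding or binning, and run these two lines:

```r
diptest::dip.test(diameter)
DataVisualizations::MDplot(diameter)
```

The first is Hartigan's dip test, where a small p-value is evidence of more than one mode. The second draws a mirrored density plot. Both pick up large, equal Gaussian groups from roughly that separation. Look for substantial peaks, because `MDplot` may exaggerate little ripples.

Should the two disagree, apply both to simulated uniform, one-group and two-group samples of your size, using gaps of 2 to 3 standard deviations and about 100 repeats per setting, to see which misses or invents peaks.

If neither finds several peaks, write "no evidence of multimodality", without claiming that the nozzles match. If the p-value is small and the new plot has several peaks, report multimodal droplet sizes and name both functions.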